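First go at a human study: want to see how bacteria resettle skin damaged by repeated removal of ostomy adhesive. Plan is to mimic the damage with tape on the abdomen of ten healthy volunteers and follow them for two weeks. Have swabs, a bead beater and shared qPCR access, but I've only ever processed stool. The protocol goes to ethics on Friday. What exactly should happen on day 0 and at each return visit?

I'd strip one abdominal site once on day 0, keep a matching intact site opposite, and sample both on days 1, 3, 7 and 14. This models acute injury, so describe it that way to ethics.

On day 0, take consent and exclude adhesive allergy, skin disease, keloids, immunosuppression and recent antibiotics. Acclimatise volunteers for 20 minutes, mark both sites clear of the waistband, photograph and measure transepidermal water loss (TEWL), borrowing a meter if necessary. For baselines, swab three separate squares on the control side after 0, 5 and 10 strips. Healing skin can resemble the deeper layers, but the fresh wound makes a poor baseline, as bacterial DNA can be undetectable by about 15 strips. On the unswabbed wound squares, apply fresh tapes with constant pressure 15 times, stopping sooner for glistening, bleeding or pain, then repeat TEWL.

At each return, acclimatise, record symptoms and washing, photograph, score redness, swab and measure TEWL. Give each timepoint its own 2 × 2 cm square, since swabbing removes the bacteria you're following. Rub for 30 seconds with a flocked swab wetted in saline with 0.1% Tween 20, then freeze at −80 °C. Ask for no creams throughout or showers within 12 hours of visits. List pigment change and infection as risks, and name a clinical contact.

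Skin yields far less DNA than stool, so include air swabs and extraction blanks, work away from stool, and elute in 50 µl. These strip counts are for buttock skin and may not hold everywhere, so request approval for sequencing, adjustable counts (40 at most) and a two person pilot. Run 16S qPCR after 0, 5, 10 and 15 strips, taking the deepest level reliably above the blanks as your deep baseline.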